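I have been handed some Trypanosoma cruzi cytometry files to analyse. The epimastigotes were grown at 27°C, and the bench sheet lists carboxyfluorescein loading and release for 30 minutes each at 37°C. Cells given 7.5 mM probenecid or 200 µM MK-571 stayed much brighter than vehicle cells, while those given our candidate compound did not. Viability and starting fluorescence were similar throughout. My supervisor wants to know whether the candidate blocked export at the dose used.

The detail that matters is that both incubations were at 37°C. I would distrust a negative obtained only at the 27°C growth temperature, where controls probably lose dye too slowly for inhibited cells to stand out. These cells were already assayed warm, and both reference inhibitors separated clearly from vehicle. I can do the normal analysis without requesting another run.

I will draw the gate at the vehicle's 95th percentile and take the vehicle's positive percentage away from each treatment's. Next I will divide each treated median by the vehicle median, where a value near one means no extra retention. Finally, I will divide each starting median by its final median to see how much efflux occurred. The similar loading and viability mean that neither explains the pattern.

If the numbers agree with the histograms, I will report that the candidate did not detectably inhibit carboxyfluorescein export at this dose and temperature, in an assay that readily detected ABCC-like activity.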